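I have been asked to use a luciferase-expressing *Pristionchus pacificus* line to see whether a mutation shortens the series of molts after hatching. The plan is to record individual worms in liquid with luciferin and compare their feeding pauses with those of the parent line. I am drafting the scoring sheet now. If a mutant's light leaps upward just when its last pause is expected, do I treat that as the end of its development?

I shouldn't, because that would give me the very answer I'm looking for, one molt fewer, without showing that the worm had skipped anything. It might have tried and failed. In liquid assays of *C. elegans lin-28; lin-46* double nulls, a leap replacing the fourth dip goes with faulty shedding of the pharyngeal cuticle. Those worms still accumulate late-stage embryos, so I can't assume immediate death either. Whether the same anatomy lies behind a *Pristionchus* trace is something I must check.

My sheet needs an entry for "suspected defective molt", separate from completed molts. I'll work out which molt is due from the order of pauses in that worm's own record, since the mutant may be slow.

Once the leap appears, I'll end the recording and pick those very worms out of their wells. Normally pausing mutants on the plate will be my comparison, or the parent line if there are none. Under differential interference contrast I'll look for cuticle stuck at the mouth and a damaged pharynx, and also for a burst vulva, which can raise the signal too. I'm booking the microscope for the day the run ends.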